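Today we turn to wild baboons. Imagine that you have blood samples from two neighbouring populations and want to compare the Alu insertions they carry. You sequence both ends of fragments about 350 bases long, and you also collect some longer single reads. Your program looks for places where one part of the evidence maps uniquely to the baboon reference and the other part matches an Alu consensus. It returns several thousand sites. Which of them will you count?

Most of you would discard sites touching a known Alu, allowing a few bases for error. But remember where Alu came from. Its ancestor is 7SL RNA, and the genome still holds 7SL copies that can fool your program. RepeatMasker files them under srpRNA. So fetch the 7SLRNA entries by name, and throw out every candidate within 200 bases. You will lose few calls, but they can loom large among apparent gene disruptions.

Now picture a fragment stretching from unique DNA into an old Alu. If its size is unusual, the pair looks wrong, and the program invents an insertion. How far away can that happen? About as far as a fragment reaches. So pair-only calls must clear reference Alus by one fragment length, here 350 bases or cautiously somewhat more, with two supporting fragments on each flank.

A long, uniquely anchored split read shows the junction itself, so excuse it from that second mask. Short splits must earn the exemption through PCR.

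Neither width is known to be ideal. Graph call density against distance for each kind of evidence, and see where the pile-up stops.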